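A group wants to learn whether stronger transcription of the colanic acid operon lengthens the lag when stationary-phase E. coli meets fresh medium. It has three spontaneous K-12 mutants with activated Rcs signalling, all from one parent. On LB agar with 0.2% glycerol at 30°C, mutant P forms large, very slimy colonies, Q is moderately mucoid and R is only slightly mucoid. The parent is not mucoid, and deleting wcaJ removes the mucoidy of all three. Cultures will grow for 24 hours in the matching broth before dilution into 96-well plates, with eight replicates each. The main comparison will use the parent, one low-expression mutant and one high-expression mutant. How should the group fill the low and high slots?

The group wants to vary transcription of the operon, but what it has ranked is slime on agar. The tempting assignment is R for low and P for high, so I need to consider how tightly those two properties are linked.

Deleting wcaJ removes the first committed step of colanic acid assembly. The loss of mucoidy therefore argues against some other polymer explaining the colonies, but it says nothing about how much transcript each mutant makes. The shared parent removes most background differences, although the three mutations may activate Rcs by different routes.

Those routes matter because slime also requires sugar nucleotides, lipid carrier and working export machinery. An envelope defect could switch on Rcs strongly while limiting polymer output, making R a strong transcriber that looks weak. P's large colonies could partly reflect better growth or water retention.

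The glycerol supplies carbon for polymer as well as growth, and 30°C favours capsule production. Both are matched in the broth, so neither worries me much. The agar is the unmatched ingredient. Besides supporting the colony, it imposes surface contact, crowding and drying, which can influence Rcs signalling, and it keeps the secreted material in view. A mutant that still responds to those cues could change rank in liquid, especially after 24 hours.

Polymer carried over at dilution could distort optical density, but the dilution should reduce that, and it has no bearing on which strain transcribes most. Eight replicates will sharpen each lag estimate without revealing a mislabelled strain. With only two mutants in the comparison, a swapped rank would reverse the conclusion, and measuring four strains is cheap.

I would fill the slots by RT-qPCR of an early operon gene such as wza in the parent, P, Q and R, using independent 24-hour cultures in the actual broth. The mutants with the lowest and highest levels get the slots, provided they separate beyond replicate scatter. I would check that the reference transcripts are stable across these stationary cultures. I am confident that this is the sounder basis for choosing, though P and R may still prove to be the extremes.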